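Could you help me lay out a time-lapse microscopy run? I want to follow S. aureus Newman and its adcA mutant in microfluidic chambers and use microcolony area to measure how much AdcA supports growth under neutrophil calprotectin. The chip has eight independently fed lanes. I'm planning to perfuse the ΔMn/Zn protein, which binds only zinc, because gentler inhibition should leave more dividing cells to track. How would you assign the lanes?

Picking the zinc-only protein as a gentler calprotectin is a natural move, but it also leaves manganese and iron available, and it can change which strains struggle. In Newman cultures at 480 µg/ml in buffer-diluted tryptic soy broth, the adcA mutant trails its parent with that variant and has no detectable defect with wild-type protein. Perfused chambers may or may not behave alike, so I would proceed this way.

First, give parent and mutant four lanes each, one without protein and three with increasing wild-type doses. The lower doses can supply your gentler inhibition. Repeat with the parent and a strain missing both AdcA and Cnt, to look for a backup role.

If you still want ΔMn/Zn as a substitute, run a six-lane chip with parent and adcA mutant each receiving no protein, wild type or variant. Use one equal, partly inhibitory dose. Normalize growth to each strain's untreated lane, then divide mutant by parent. Different ratios mean the reagent affects your answer.

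Label variant movies as a separate condition, and take your estimate of AdcA's contribution from the wild-type lanes.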